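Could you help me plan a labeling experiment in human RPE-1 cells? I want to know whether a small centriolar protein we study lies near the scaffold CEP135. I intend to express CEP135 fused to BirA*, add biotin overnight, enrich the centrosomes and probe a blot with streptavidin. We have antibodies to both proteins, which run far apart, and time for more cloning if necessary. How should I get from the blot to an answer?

Your whole answer rests on how much biotin one protein carries at harvest, and that depends on more than distance. In isolated Dictyostelium centrosomes, γ-tubulin stays faint when its neighbor CDK5RAP2 carries BirA*. It even stays faint when it carries the enzyme itself, although that fusion labels CDK5RAP2 strongly. Whether your human protein behaves similarly is unknown, so allow for it as follows.

1. Confirm by immunofluorescence that the CEP135 fusion reaches centrioles. Prepare a line expressing BirA* alone, and give it the same biotin treatment and fractionation.

2. Run your planned blot, locating both proteins with your antibodies. If the small protein is clearly labeled above the control, you have evidence of proximity and can stop.

3. If it is weak or missing, fuse BirA* to the small protein. This is the step most likely to change your conclusion, because CEP135 now becomes the protein that has to show the label. Keeping the same enzyme makes the lines easier to compare.

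4. Check the new fusion's localization, then run both lines beside the ligase-only sample with streptavidin and both antibodies. Remember that the tag adds about 35 kDa, and make sure you can distinguish the fusion from native CEP135.

5. Assess the new line by where the fusion goes and what else it labels. Fusions commonly give the darkest band, but a pale one that reaches centrioles and labels neighbors is worth keeping.

If nothing in the new lane exceeds background, check expression, ligase activity and biotin supply. If other proteins are labeled but CEP135 is not, record the pair as unconfirmed and use another method, since both directions can miss a neighbor. If the correctly localized fusion labels CEP135 above the control, conclude that the two lie close together.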